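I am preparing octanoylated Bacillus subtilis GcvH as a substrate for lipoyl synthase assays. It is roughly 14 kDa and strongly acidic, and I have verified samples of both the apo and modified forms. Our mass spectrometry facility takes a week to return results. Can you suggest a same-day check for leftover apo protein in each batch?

Your protein is small and acidic, so it may bind SDS poorly and shift more than 126 Da would suggest. Its His-tagged E. coli counterpart runs visibly faster on 12% SDS-PAGE when octanoylated.

That behavior may not carry over, so run your standards, separately and mixed, on both 12% SDS and native gels. If SDS separates them well, quench batch samples in SDS loading buffer and run them beside the standards. Provided the modified standard runs lower, any remaining upper band is your leftover apo protein.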